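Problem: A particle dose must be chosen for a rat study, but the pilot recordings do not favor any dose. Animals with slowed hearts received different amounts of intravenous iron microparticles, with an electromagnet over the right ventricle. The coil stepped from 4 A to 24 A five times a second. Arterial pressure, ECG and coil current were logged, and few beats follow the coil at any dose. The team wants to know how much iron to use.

Repeat the pilot with the field completely off for most of each cycle before choosing a dose. The 4 A baseline is the main suspect. A modest holding current retains particles but can almost eliminate pacing, probably because they must loosen before they can hit the wall again. Pinned particles just press harder, so a large calculated force or peak-to-baseline ratio is no assurance, and these recordings cannot rank doses.

1. Gather the particles with steady current during injection and for another 30–60 seconds. Begin with 15 mg of roughly 8 µm iron, at about 0.2 T and 42 T/m at the target. Do not pulse while injecting.
2. Change to square pulses at twice the collection current, with 40 ms on and 160 ms at 0 A. Avoid ramps, sine waves and short gaps. For slower rates, keep pulses at 30–60 ms and extend the gap.
3. Confirm that measured current falls to zero, and use a low-coercivity core so that the field follows. Edge time is roughly inductance × current change / driver voltage, and about 20 ms is adequate.
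4. Score synchronized beats from arterial pressure, since the coil distorts the ECG.
5. Test the diagnosis by going from the old waveform to the new one without reinjecting. If capture appears, iron was present and the waveform was responsible.
6. Compare captured beats across doses, using identical collection and pulse settings.

Expect capture to last only about 4–20 seconds. The fading is probably washout, which you should accept rather than restore the baseline. To check, compare unwashed cryosections of hearts frozen before and after pacing, with a magnet in place.

These settings rest on limited evidence, and very small holding currents and intermediate gaps remain uncharacterized, so step 5 matters on your own rig.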